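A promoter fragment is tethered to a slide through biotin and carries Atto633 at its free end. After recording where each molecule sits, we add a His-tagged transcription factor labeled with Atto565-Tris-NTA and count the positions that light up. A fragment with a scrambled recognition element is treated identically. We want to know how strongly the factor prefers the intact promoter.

Suppose a fraction p truly binds. The mapping dye may independently attract the protein's label at a fraction a, giving p + (1 − p)a and shrinking the preference. Background subtraction misses these events because they sit on DNA, and bleaching leaves dye remnants attached.

To eliminate a, put a unique restriction site about six bases from the labeled primer's 5′ end. Map, digest, wash, and exclude spots that stay fluorescent. Then add protein and score the saved positions. Evidence for this attraction is qualitative and covers only this dye pair, so compare cut and uncut scrambled DNA.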